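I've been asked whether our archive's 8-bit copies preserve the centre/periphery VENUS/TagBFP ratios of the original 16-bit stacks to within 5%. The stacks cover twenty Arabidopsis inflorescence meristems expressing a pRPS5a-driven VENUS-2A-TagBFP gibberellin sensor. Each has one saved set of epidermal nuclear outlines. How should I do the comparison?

Inconsistent outlining is the obvious worry, but I can apply the saved outlines to both versions.

I do notice a ratio compared across regions, where an ill-matched reference can invent biology. On exon arrays, overstated gene-level changes make ordinary exons look differently spliced. This reporter, for unknown reasons, reads low at the centre even without a degron, so claims about stem-cell signalling need a nondegradable baseline.

To mislead me, though, that dip would have to be interpreted as signalling. My question is whether two files of the same image agree. Any dip belongs to the original, and a faithful copy should preserve it whatever its source.

I'll calculate centre/periphery from both files for each meristem, divide the copy's value by the original's, and see whether all twenty fall between 0.95 and 1.05.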